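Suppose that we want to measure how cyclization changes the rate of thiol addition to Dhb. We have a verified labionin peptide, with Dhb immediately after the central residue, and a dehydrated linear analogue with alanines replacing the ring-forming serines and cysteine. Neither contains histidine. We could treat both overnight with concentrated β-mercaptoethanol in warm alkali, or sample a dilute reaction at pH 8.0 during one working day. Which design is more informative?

The choice depends on a guess about how fast a confined group will react. Harsh treatment seems sensible if confinement can only obstruct. However, a ring may alter bond angles as well as access, and a group already bent toward its product can have a lower barrier to cross.

Here the guess would be that linear Dhb is slow and that Dhb beside a quaternary carbon is slower still. If the cyclized form is actually the fast one, forcing conditions could finish its reaction early and let the analogue catch up. We would then report that cyclization makes little difference.

The dilute reaction is the better design, because labionin formation can strongly activate this Dhb. Local distortion is the probable explanation, though it is unproven and the effect is documented in only one scaffold.

Treat each peptide at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Measure the +78.01 Da adduct at one and five hours. Expect roughly a third and then over 70% for the ring, and nothing detectable for the analogue. Assuming similar ionization, calculate f = adduct/(adduct + unreacted), and check that k = −ln(1 − f)/t agrees between the two times.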